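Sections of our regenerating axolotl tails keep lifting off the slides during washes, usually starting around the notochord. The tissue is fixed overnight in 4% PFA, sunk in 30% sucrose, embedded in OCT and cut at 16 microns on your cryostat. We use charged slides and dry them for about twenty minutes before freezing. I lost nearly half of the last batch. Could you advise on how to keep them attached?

The likeliest cause is too little drying. The notochord is watery and offers little contact with the glass, so it lifts first and takes the surrounding tissue with it. For your next batch, I would do the following:

1. Dry the sections for one to two hours at room temperature before freezing. Afterwards, let the slides warm in their closed box, then dry them for another 30 minutes at 37°C.
2. Cut at 10 to 12 microns if your imaging allows, and use fresh charged slides. Check that the notochord lies flat, since folds let buffer underneath.
3. Fix the dried sections onto the slide with 4% PFA for 10 minutes, provided your antigens tolerate it.
4. Wash with the slides lying flat, pipetting beside the tissue, without shaking.

If the notochord is already torn or detached before washing, suspect poor infiltration instead. Leave future tails in equal parts 30% sucrose and OCT for several hours or overnight before embedding.

Try a few spare sections through a mock wash before committing valuable samples. If they still lift, switch to Superfrost Plus Gold or chrome alum gelatin slides, especially if you use heated antigen retrieval. The slides already in your freezer may well be saved by the extra drying and fixation.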